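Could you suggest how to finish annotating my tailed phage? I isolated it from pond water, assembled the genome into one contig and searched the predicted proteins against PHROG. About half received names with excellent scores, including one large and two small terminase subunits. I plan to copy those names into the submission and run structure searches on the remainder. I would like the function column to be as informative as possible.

Search structures for the named proteins too, because excellent scores cannot show that a family is correctly named. Start with your two small terminases. Favor whichever adjoins the large subunit, and examine the other's neighbors and pdb70 matches. If both support one alternative across most of the protein, override the label and record why. If they conflict or are uninformative, write "uncertain". For instance, phrog_800 carried this label in September 2021, yet in Kuttervirus it sits among nucleotide metabolism genes and resembles deoxynucleoside kinases, making it a putative kinase.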